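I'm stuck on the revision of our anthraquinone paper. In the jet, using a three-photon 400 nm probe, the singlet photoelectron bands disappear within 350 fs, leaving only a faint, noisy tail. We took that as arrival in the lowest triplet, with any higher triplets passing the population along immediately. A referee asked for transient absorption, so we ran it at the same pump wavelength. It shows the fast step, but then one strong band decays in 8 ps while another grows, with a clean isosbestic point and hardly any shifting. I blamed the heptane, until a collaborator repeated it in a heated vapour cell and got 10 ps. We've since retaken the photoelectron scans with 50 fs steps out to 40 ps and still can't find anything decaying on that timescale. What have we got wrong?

Most likely, the mistake is assuming that the higher triplets empty immediately. I'd assign 350 fs to intersystem crossing and 8 to 10 ps to a higher triplet feeding the lowest. The vapour result excludes solvent, and an isosbestic point without shifting argues against cooling.

Your faint tail suggests the probe barely sees either triplet, so finer steps won't help. Ionisation tends to leave the existing hole in place, so a triplet with a deep hole may need a cation state beyond your reach. To test this, calculate each triplet's configuration, watching for any without a low-lying singlet counterpart. At its geometry, a gap near or above 9.3 eV to the cation with the same hole marks a possible blind spot. Alternatively, the singlet may ionise with just two photons, or through a resonance the triplets lack. Check the probe power dependence of band and tail separately.

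Then try a one-photon probe well above 9.3 eV and examine high binding energies, averaging heavily at negative delay, 1, 10 and 40 ps. Failing that, compare both absorption bands with calculated triplet spectra, also checking a dark singlet as the alternative intermediate. For the revision, include the intermediate and say the photoelectron data only time departure from the observed singlets.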